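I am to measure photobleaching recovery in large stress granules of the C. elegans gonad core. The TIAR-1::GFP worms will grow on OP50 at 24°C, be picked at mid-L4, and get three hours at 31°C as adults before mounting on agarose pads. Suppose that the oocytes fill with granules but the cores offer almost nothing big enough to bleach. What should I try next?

I could adjust the bath, but it accounts for three hours of a life lasting several days. Organisms enter an assay in whatever state their upbringing has left them, and that state can decide the response however carefully the stimulus is delivered.

Cereal breeders meet this when they freeze leaves and use their fluorescence to rank hardiness. The same test predicts survival better with late-winter leaves than with freshly hardened ones, possibly because weeks of frost change the photosynthetic membranes.

My worms' weather is their incubator. Which way it pushes them is a particular fact about this animal: rearing at 24°C nearly abolishes large core granules, perhaps through acclimation, while oocytes still respond. I could waste weeks on hotter baths, or abandon a perfectly good marker.

So my next attempt would change the rearing temperature to 20°C and leave the heat dose alone. I would keep a new cohort fed at 20°C from hatching, since I can't count on briefly cooling the old one. If the transgene silences, I'll use endogenously tagged TIAR-1. I'll pick mid-L4s, allow another 18–20 hours at 20°C, heat as before, and image immediately, expecting large core granules in about 85% of animals or more.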